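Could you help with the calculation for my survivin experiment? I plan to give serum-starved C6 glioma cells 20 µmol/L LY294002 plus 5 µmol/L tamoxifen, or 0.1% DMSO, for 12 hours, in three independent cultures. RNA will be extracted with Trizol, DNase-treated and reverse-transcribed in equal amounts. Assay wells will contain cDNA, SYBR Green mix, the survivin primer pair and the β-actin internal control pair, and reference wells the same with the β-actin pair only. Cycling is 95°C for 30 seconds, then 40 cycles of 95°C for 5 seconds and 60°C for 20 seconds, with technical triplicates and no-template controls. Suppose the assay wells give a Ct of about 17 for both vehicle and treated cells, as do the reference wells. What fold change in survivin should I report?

The arithmetic tempts me: ΔCt is zero in both groups, so ΔΔCt is zero and the fold change is 1. But that calculation was built for reactions in which each fluorescence curve belongs to one amplicon. Putting an internal control in the same well relies on sequence-specific probes with different colours. SYBR Green reports all double-stranded DNA together, so my assay wells measure survivin plus β-actin.

How much would actin dominate? It is among the most abundant transcripts, and survivin is probably tens to hundreds of times scarcer, especially after serum starvation. If survivin alone had a Ct of roughly 23, it would contribute about 1.6% of the signal and shift the combined Ct by only 0.02 cycles. Even its complete loss would be invisible. Getting 17 with or without survivin primers is just what I would expect if actin sets the threshold crossing.

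Primer dimers could also add fluorescence, particularly with four primers present. But they usually emerge late, would need to be substantial by cycle 17 to matter, and would probably show in the no-template controls. The intended actin product explains the result without them.

I would report no fold change from these wells, because they cannot show whether survivin changed. I would rerun the same cDNA with survivin and β-actin primers in separate wells, checking melt curves and efficiencies, or use a duplex with distinct probes. Then I would take ΔCt as survivin minus actin, subtract the vehicle ΔCt from the treated ΔCt, and report 2^(−ΔΔCt).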